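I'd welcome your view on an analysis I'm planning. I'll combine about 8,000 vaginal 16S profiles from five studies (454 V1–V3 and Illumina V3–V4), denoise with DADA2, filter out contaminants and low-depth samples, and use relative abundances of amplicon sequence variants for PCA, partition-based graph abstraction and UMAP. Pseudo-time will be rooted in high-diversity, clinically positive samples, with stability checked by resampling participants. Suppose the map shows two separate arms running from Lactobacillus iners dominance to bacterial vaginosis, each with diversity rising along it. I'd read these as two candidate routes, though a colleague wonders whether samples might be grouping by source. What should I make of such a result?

I'll follow one Lactobacillus iners cell from the swab to the map. Its DNA is extracted, then amplified across either V1–V3 or V3–V4. Extraction and primers lose some taxa preferentially, and certain V1 primers under-recover Gardnerella, so proportions already shift between studies. That could bend a trajectory, but the next step matters more.

DADA2 reports exact sequences. The same organism yields one variant from V1–V3 and a different one from V3–V4, because they are different stretches of the gene. When I merge the tables, these occupy separate columns, and each sample has zeros in all the other region's columns. Filtering and converting to relative abundance won't reunite them. To change the interpretation, this effect need only rival the biological differences, and here it is as large as it can be: identical communities share essentially no features.

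In PCA, I then get two distant L. iners poles, each dominated by its own variant. As diversity rises, abundance spreads over many variants and Euclidean distances shrink, so both sets approach a common area even without shared sequences. The graph and UMAP can display this as two arms heading towards vaginosis. Rooting in high-diversity samples makes diversity track pseudo-time along both. Resampling participants preserves the split, so it would look reassuringly stable.

I think your colleague is very probably right, and I'd read the arms as one gradient represented twice, once per amplified region. I'd first colour the map by region and study, expecting almost complete separation by region. Then I'd classify variants against one vaginal reference database, collapse them to shared species or the finest rank both regions resolve, and rebuild it. Trimming to the shared V3 segment is an alternative where reads cover it. I'd call the arms candidate routes only if both appeared within each region and within individual studies, and I'd want longitudinal samples before saying that people travel along them.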